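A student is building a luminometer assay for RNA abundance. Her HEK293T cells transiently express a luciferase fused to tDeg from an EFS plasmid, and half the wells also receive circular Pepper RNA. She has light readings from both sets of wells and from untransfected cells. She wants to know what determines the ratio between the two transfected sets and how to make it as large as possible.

Suppose synthesis runs at rate s and degradation has maximum capacity V. When s is well below V, free reporter stays scarce, at level B. Pepper protects an additional amount P, so activation is approximately (B + P)/B = 1 + P/B. As s approaches V, B climbs while Pepper limits P, pushing activation toward one. Very small s leaves too little light.

This model is plausible but unproven, and even EFS can overshoot. Measure UbC and miniCMV versions with and without equal Pepper, then choose the largest ratio combining near-blank controls with usable light.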